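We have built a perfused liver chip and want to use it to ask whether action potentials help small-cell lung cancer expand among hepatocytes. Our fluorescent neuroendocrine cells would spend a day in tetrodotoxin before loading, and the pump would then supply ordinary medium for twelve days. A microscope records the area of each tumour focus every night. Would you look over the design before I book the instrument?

Put the blocker in the reservoir for all twelve days. Your present design flushes it away just as measurement begins. Cells that have adapted to silence can become overactive when released, so larger foci could mislead you into thinking that firing limits expansion.

Run chips with vehicle, with uninterrupted 1 µM tetrodotoxin, and with your original pretreatment, regarding the last as possible stimulation. In the uninterrupted group, include the drug in the loading suspension and every rinse. Repeat the conditions with non-excitable tumour cells to reveal effects unrelated to firing, including effects through the hepatocytes. Score focus growth, because early viability may look normal.

Stain spare chips for phospho-CREB before exposure, during block and at several times after flushing, and add calcium imaging if you can. This matters because rebound firing has been inferred rather than recorded, and no reliable recovery interval is known.

Smaller foci under verified, continuous block, with unaffected control cells, show that firing supports expansion. Larger foci after pretreatment would fit the same conclusion.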